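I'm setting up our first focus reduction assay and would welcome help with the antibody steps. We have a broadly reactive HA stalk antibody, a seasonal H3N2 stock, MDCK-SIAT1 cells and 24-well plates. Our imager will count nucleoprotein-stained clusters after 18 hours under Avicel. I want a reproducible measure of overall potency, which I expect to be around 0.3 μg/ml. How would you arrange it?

Start from what has to happen for you to count something. Your signal needs an initial event and then expansion from it. An inhibitor can erase such a signal at either stage, so the measured potency depends on which stages it is present for.

A cluster needs both entry and spread to neighbouring cells. Because stalk antibodies block fusion, it's tempting to treat the inoculum and stop there. But they probably also interfere with progeny by binding HA on infected cells, where the stalk seems easier to reach. Treating only the inoculum could make yours look roughly ten times weaker.

Build the assay around antibody in the overlay, which can account for nearly all the potency. Adsorb virus for an hour at 37°C, aiming for 30 to 60 foci per well. Replace it with 0.5% Avicel containing eight threefold dilutions, from 15 to about 0.007 μg/ml final. Decide now to count only clusters of five or more cells, so that stalled infections register as inhibition.

Skipping preincubation is supported for only one antibody, in H1N1pdm09, so begin with continuous, overlay-only and washout arms in triplicate. If the first two agree, omit preincubation thereafter and dose through the overlay.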